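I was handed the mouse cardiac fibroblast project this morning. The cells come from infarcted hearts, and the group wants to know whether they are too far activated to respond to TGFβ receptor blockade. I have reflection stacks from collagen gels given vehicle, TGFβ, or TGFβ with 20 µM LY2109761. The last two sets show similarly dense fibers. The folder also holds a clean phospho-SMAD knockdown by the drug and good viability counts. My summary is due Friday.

Writing "irreversibly activated" could blame the cells for something the drug did. In dermal fibroblasts, this inhibitor curbs remodeling around 2 µM but can drive it via MEK–ERK at 20 µM, despite blocked SMAD and good survival. I don't know whether heart cells do likewise. I'll measure fibers at five threefold dilutions starting from 20 µM, with and without TGFβ, keeping DMSO equal. If lower doses suppress remodeling and the top dose alone exceeds vehicle, our dosing misled us. Friday's summary will leave the question open until then.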